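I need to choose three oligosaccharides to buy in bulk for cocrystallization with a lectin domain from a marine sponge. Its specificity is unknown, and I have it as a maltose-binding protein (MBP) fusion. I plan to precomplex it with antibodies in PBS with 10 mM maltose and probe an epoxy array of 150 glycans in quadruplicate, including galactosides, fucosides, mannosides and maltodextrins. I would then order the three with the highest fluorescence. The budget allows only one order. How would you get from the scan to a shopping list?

Change the competitor before you rank anything. Under your conditions, 10 mM maltose removes most binding by the MBP tag but leaves signals on maltotriose and longer maltodextrins. One of those could reach your top three, and you would spend the budget on a ligand for the tag. Using 10 mM maltotriose, with competitor in the washes too, removes the visible tag signals.

1. Make the binding buffer from PBS at pH 7.4, 0.1% BSA and 10 mM maltotriose. Leave out the maltose.
2. Incubate the fusion with its detection antibodies in this buffer for 15 minutes on ice.
3. Prepare two samples of MBP alone, matching the fusion's molarity and antibodies. Give one maltotriose, and keep the other free of competitor throughout.
4. Apply the three samples to separate arrays for your usual binding time.
5. Wash the fusion and the blocked control with competitor present. The best wash recipe has not been settled, but 1 mM maltotriose is one choice.
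6. Scan at the same settings and read the controls first. The tag should light the maltodextrins without competitor and leave them dark with it. Strike any persistent spots from your candidates, or change the tag if you need to assess them.
7. Keep only glycans that are positive in all four fusion spots and negative in the blocked control, and rank those by fluorescence.

Because the specificity is unknown, allow for a lectin that recognizes glucose or α-glucans, which maltotriose could inhibit. Probe one more array with an MBP-free preparation, suitable detection and no competitor. If that preparation binds α-glucans, they are real candidates, so choose your three from its ranking. If it does not, order the top three from step 7.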